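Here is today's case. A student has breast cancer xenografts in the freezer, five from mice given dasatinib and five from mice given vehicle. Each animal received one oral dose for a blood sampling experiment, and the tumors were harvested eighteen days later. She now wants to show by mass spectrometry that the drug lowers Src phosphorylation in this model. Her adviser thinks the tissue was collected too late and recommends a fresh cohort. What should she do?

There are times when a late harvest is worth profiling. After weeks of dasatinib, xenografts can keep reduced phosphorylation of Src family kinases and their substrates for one to three weeks, long after the plasma has cleared. With that history, you would go to the freezer first.

But count her doses. There was one. These tumors were never chronically treated, so single-dose kinetics are the right guide, and signaling should have returned within about a day. Finding no difference on day eighteen would tell her nothing about whether the drug reached its target. Her adviser is right.

She should dose four or five new animals per arm, collect tumors a few hours later and freeze them instantly. She then labels the peptides with isobaric tags, enriches for phosphotyrosine and corrects loading against the immunoprecipitation supernatant. For each site she takes log2 of the treated intensity over the vehicle mean, tests with correction for multiple comparisons, and asks whether the kinases and their substrates drop together.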